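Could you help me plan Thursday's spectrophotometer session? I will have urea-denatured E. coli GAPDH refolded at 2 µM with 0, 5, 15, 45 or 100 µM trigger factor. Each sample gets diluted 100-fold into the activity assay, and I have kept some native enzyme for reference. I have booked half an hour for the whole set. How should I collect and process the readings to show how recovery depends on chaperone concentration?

Book most of the day, because quick initial rates will increasingly underestimate recovery along your series. Your top sample leaves 1 µM trigger factor in the cuvette. If Kd is around 0.3 µM, that can occupy roughly three quarters of the monomers. They may be practically folded, but binding slows their assembly, and activity can take ten minutes or longer to develop.

Start with that top sample and plenty of substrate. Read every ten seconds from mixing, provisionally for 30–60 minutes, and stop only when the trace has clearly finished steepening. Use this to schedule the others, keeping enzyme concentration and dilution unchanged.

Next, calculate moving-window slopes and fit the steepest sustained straight portion of each trace individually. Recovery is 100 × (S − B)/(N − B), where S is that slope, N is the steepest slope for an equal amount of native enzyme, and B is the blank slope.

Extend each fitted line back to the starting absorbance and report that time as the lag. It should increase with trigger factor if this explanation fits your samples.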